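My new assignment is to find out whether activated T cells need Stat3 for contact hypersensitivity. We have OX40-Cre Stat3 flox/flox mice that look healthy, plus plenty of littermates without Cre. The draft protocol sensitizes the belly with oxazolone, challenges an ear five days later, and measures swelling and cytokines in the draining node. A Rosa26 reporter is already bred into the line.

Which cells in that ear will lack Stat3? With OX40-Cre I have to count keratinocytes too, because it recombines through much of the epidermis and hair follicles before any challenge. Healthy appearance proves little, and the draft would assign any epithelial effect to T cells.

I will section unchallenged ears for the reporter, then assay the Stat3 allele in sorted keratinocytes and T cells. An OX40 antibody is no shortcut, as recombined skin can stain negative. Nobody has pinned down the recombined fraction, so I need my own measurement.

Assuming the epidermis is affected, these mice become donors. Their marrow goes into irradiated Cre-negative recipients with a congenic marker, and a matched group receives Cre-positive marrow with unfloxed Stat3. Sensitization starts eight to twelve weeks later, once chimerism is confirmed. If residual host T cells could carry the response, I will use Rag-deficient recipients. Wild-type marrow in mutant and control hosts will show what the skin contributes. I will claim a T cell role only if swelling depends on the donor.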